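How often does an experiment take away only what it was meant to?

Yeast researchers strip the lysines from a protein so that, when it stalls on a ribosome, it escapes disposal and can be watched clumping. But green fluorescent protein without lysines accumulates poorly, possibly because it misfolds, and plain extracts reveal no clumps.

Microbiologists mop up calcium to ask whether Clostridioides difficile spores need it as a signal to germinate. Germination stops, but probably because traces of calcium also help the machinery run. In both cases, the thing removed seems to have had a second job.

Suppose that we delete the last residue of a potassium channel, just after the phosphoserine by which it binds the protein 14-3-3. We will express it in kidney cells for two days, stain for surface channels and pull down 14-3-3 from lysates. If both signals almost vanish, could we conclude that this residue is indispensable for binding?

Here too, one subtraction is being read as one loss, although a part with two duties fails at both, and the duty under study gets all the blame. As is suspected of the lysines and the calcium, the last residue can do more than advertised: it helps 14-3-3 to grip, and it helps a kinase to attach the phosphate. Both assays depend on that kinase, so they would exaggerate the loss of grip.

The conclusion would therefore be unsafe. In such a channel tail, the deletion can look like a knockout while weakening the fully phosphorylated peptide only about 3- to 23-fold, leaving it tighter than a related tail that works. Scale the parent's dissociation constant by that range as a first guess, then titrate 10 nM labelled synthetic phosphopeptide with 14-3-3 from 1 nM to 100 µM. Measure phosphorylation separately, using a short kinase reaction and phosphate-affinity gels of the cellular protein.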